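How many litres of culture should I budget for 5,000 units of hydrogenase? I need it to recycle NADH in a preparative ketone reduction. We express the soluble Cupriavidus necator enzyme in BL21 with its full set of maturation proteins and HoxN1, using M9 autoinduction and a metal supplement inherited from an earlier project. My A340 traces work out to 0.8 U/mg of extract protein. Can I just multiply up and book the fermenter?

Hold off on booking. Good extracts with HoxN1 give roughly 4–7 U/mg, or 2–3 without it, so you might grow at least five times more culture than necessary.

Look first at the nickel in that supplement. A dose of 100 µM can suit the IPTG-induced regulatory hydrogenase, even with a permease. Your system generally needs only 1 µM with or without one, and with HoxN1, 25–100 µM depresses both activity and growth. The difference has no established cause, and experience is mixed, so verify it in your strain.

1. Estimate the minimum. Enzyme yield in mg/L divided by mass in kDa gives bound nickel in µM, so 20 mg/L at 200 kDa holds 0.1 µM. Incomplete uptake means you must supply more.
2. Confirm that hypA and hypB are present. Higher doses only partly rescue their absence. Keep HoxN1 too, since added metal cannot replace it.
3. Prepare M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin, leaving nickel out of the metal mix.
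4. Add NiCl2 at 0, 0.3, 1, 5, 25, 100 and 500 µM to three flasks each. This is the step that matters most.
5. Grow at 22–25°C for 36–40 hours, logging density. Sample several times, because a few hours' delay can cost most of the activity.
6. Lyse under argon with 50 mM succinate. Assay H2-dependent NAD+ reduction with 5 µM NADH to eliminate the lag.
7. Calculate U/mg as (ΔA340 per minute × assay mL)/(6.22 × path in cm × mg protein), and adopt the lowest dose that reaches the maximum. If every dose disappoints, revisit induction, harvest and lysis.

Your volume in litres is then 5,000/(U/mg × mg of extract protein per litre), plus an allowance for handling losses.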